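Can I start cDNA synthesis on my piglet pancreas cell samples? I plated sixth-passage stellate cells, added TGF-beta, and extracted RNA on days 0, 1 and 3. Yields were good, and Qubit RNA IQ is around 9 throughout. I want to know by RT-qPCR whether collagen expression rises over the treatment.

Best answer: Yes, go ahead. A high IQ can hide severe degradation in RNase-rich material, such as whole pancreas or neonatal pig islets in their first day or so of culture, where acinar cells are the likely enzyme source. Those samples need electrophoresis first. Your cells are at passage six, so the acinar tissue is long gone, and your day 0 simply marks the start of treatment. Reverse transcribe equal amounts and run your usual controls and reference genes. Report the scores as IQ, with integrity unconfirmed by electrophoresis.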